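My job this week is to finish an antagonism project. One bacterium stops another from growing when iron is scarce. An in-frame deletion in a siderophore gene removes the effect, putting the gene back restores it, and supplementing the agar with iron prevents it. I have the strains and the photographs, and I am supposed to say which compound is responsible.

Most people would write down the siderophore and stop. But another product might need the same machinery or signal. It would vanish with the deletion, return with complementation and be repressed by iron, just as I see here. So I need purified siderophore, tested on the original indicator and agar at the concentrations the producer reaches. A faint effect will not account for a strong zone. I also need production and activity measured across low-iron media and mutants, to see whether they separate. Until then, I can claim pathway dependence, with the inhibitor unidentified.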